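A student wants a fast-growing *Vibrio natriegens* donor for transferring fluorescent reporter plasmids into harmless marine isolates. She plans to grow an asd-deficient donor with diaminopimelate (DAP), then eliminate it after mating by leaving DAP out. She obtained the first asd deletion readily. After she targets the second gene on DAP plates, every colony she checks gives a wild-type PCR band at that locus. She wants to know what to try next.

**Question 1. Should she switch editing methods?**

That is unlikely to help. Losing the second gene ends DAP synthesis, and this species seems unable to live on supplied DAP, possibly because of poor import. Her first deletion left an isozyme working and never tested rescue.

**Question 2. How can she obtain the double deletion?**

She should provide asd on a plasmid beforehand. That plasmid must be compatible with the editing vector and lack the guide target and homology arms. She then edits with the complementing gene expressed, selects for both plasmids, and verifies by PCR outside the arms and sequencing. A parallel empty-vector edit on DAP helps distinguish failed rescue from failed editing.

**Question 3. Will that give her the donor she wanted?**

No, because a complemented strain grows without DAP. The evidence against rescue is limited to one background, so she can test it directly. She should shut off a tightly regulated copy, the mutant's only asd, and compare growth across DAP concentrations with lysine, threonine and methionine present. Without rescue, she needs another counterselection or an established *E. coli* donor.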